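Dear student,

Whatever matters only under pressure looks useless when tested in comfort.

A peptide that unhooks a sodium channel from its anchor seems inert in resting sensory neurons, yet reduces sodium current in sensitized ones. Sensitization probably sends extra channels to the surface, where they need anchoring to stay.

Likewise, depleting the export protein SEC23A hardly slows delivery to the cell surface when there is little cargo, but clearly slows heavy traffic, probably because a related protein can manage only light loads. Both effects need the right circumstances to show.

Now to your plan.

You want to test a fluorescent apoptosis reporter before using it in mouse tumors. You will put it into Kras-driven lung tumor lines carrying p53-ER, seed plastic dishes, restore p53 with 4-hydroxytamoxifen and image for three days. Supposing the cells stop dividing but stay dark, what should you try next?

Your test strips away the cells' usual surroundings, and a response that depends on them would vanish too. The dish is your resting neuron, and you might discard a good reporter that had nothing to report. Unlike the neuron, though, it has no known missing stimulus to add back.

For unknown reasons, these lines can merely arrest on plastic yet also die in Matrigel, as they do in tumors. Other labs' results are mixed, so check yours. Embed cells in 3:2 Matrigel and medium, wait 48 hours, and give 100 nM 4-hydroxytamoxifen or vehicle daily, with monolayers alongside. At 72 hours, judge the reporter against dead-cell and cleaved caspase-3 staining.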